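A reader trained on brain spectra might see a growing magnetic resonance peak in inflamed mouse spinal cord and announce more myo-inositol, and hence reactive glial cells. The peak is probably mostly glycine, which is abundant in the lumbar cord and resonates at practically the same position. The glial reaction needs separate evidence.

A label that works in one setting can fail in another that supplies a second molecule at the same coordinate.

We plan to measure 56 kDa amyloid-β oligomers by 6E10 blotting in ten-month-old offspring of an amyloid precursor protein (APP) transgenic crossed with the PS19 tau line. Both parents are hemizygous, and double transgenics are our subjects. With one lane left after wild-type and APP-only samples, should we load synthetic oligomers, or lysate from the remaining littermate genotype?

Gel position corresponds to the resonance, and adding a tau transgene is like moving from brain to cord. It introduces an abundant protein of nearly the target's size. If that protein registers, a stronger band in double transgenics could be misreported as tau promoting oligomer formation. Synthetic oligomers would show where amyloid-β runs, but nothing about what else runs there.

Choose the littermates, which carry tau alone. PS19 hippocampus can give a 6E10 band at about 55 kDa despite having no human APP. Cross-reaction with tau is plausible, though the evidence is limited. Unlike overlapping spectra, these bands cannot be fitted apart, so the control has to come from an animal. Match region and extraction, and check on another blot that it contains at least as much human tau. If the band appears, exclude its counterpart from oligomer totals until identified, without trying to subtract it.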